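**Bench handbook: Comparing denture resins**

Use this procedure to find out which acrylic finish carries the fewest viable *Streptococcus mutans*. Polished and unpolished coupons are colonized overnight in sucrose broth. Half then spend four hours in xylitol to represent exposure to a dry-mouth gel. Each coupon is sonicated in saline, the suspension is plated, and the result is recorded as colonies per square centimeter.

1. Include xylitol-exposed coupons of each finish when setting sonication time. Xylitol can toughen biofilms within hours, apparently through a lectin that binds cells to matrix, although this needs testing on acrylic.
2. Examine suspensions microscopically after 4, 8, 12 and 16 cycles. Settings that suit unexposed coupons may leave clumps, each yielding just one colony.
3. Give all coupons the shortest routine that disperses the toughest group, so that counts are comparable.
4. Verify that control viability holds, because excessive sonication also lowers counts.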